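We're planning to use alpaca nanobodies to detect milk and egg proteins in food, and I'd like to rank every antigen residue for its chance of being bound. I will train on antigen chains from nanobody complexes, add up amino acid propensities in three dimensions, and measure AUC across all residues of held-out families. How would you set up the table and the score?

The customary approach compares epitopes with other exposed residues, but it gives away all-residue AUC. On antigen chains from antibody complexes, tighter filtering costs more, reaching almost a tenth at 10% relative accessibility for propensities alone. Refitting an exposure term brings back only a portion. Treat that as the expectation for nanobodies, and verify it.

Within training folds separated by homology, compute log(epitope frequency / background frequency), letting every non-epitope residue count as background. Sum over Cα neighbours to about 22 Å, with weights sliding from 1 to 0.2 and no sequence smoothing. Then subtract the side-chain half-sphere neighbour count, after tuning its radius and weight.

To verify, test that table on the same families as one filtered at 10% and about twenty randomly thinned to the filtered epitope and background counts, with and without refitted exposure. If filtering is worse than nearly all thinnings, smaller counts aren't the whole story. If they are comparable, revisit with more complexes. Keep buried residues unless the filtered table beats the complete one consistently across families.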